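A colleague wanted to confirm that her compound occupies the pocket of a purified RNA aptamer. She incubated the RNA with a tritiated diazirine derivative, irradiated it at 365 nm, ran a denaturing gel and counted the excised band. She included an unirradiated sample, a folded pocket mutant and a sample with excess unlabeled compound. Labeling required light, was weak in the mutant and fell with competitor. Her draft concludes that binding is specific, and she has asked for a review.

Her conclusion is reasonable, and the experiment needs no redesign.

Competition can give false reassurance when a photoprobe already carries desthiobiotin during irradiation. The tag or its linker can become fixed to many unrelated RNAs, so a target may compete normally and still vanish into the background of a sequenced pulldown. The remedy there is to irradiate an alkyne probe, add the tag afterwards and compare with a ligand-free version.

Here the reporter is tritium, which merely replaces hydrogen. There is no affinity tag to make extra contacts, and she is counting one purified RNA directly. Introducing click chemistry would add handling losses without removing any source of error.

She should finish the ordinary analysis. She should subtract the unirradiated counts, normalize to the RNA in each band and report the competed fraction as 1 − (signal with competitor ÷ signal without), with variation across replicates. Together with the mutant, this supports binding that depends on the pocket. Her claim should stay confined to this aptamer, since she has not surveyed other RNAs.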